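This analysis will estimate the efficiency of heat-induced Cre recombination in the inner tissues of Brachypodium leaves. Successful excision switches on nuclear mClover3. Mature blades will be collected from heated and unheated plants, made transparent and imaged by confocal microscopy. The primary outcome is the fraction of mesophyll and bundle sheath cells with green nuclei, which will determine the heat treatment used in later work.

Standard preparation uses brief fixation before ClearSee, which can extinguish the reporter and understate recombination. Requirements in rice blades vary by protein. Ninety minutes preserves mTurquoise2, mKOκ and tdTomato, whereas mClover3 requires scraping and longer fixation, and mNeonGreen remains inadequate even after scraping or fixing overnight. We will therefore scrape the adaxial surface and fix for three hours in 4% formaldehyde with 0.1% Silwet L-77, under vacuum cycled every 15 minutes. Because these qualitative findings may not transfer to Brachypodium, counting will begin only once cleared pieces retain the shallow signal seen in live pieces of the same positive leaf.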